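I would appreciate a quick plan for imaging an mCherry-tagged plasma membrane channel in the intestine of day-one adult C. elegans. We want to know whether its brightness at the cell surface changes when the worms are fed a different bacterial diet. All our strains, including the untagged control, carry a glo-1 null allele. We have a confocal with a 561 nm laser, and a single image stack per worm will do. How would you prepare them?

The usual approach is live imaging in levamisole, whose weakness is that autofluorescent gut granules can hide an intestinal reporter. When they do, brief fixation in 95°C water can clear the view of a membrane-anchored tag. Your glo-1 null animals fail to form those granules, however, so there is no reason to heat them.

Mount them live in 3 mM levamisole and image both diets at identical settings. Measure mean membrane intensity in matched optical sections, subtract the corresponding value from untagged worms on the same diet, and compare the groups.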